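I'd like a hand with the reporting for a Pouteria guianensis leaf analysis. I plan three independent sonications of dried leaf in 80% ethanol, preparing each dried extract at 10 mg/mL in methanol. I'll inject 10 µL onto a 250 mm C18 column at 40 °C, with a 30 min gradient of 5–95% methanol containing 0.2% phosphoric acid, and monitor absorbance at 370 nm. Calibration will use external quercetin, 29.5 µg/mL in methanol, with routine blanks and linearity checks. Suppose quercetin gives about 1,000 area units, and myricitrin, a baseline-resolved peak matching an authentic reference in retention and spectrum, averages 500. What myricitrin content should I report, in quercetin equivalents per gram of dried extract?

The peak has half the standard's area, so it corresponds to 14.75 µg/mL quercetin. Dividing by 10 mg/mL of extract gives 1.475 µg/mg. The injection volumes are equal and cancel.

Myricitrin is heavier than quercetin and absorbs differently at 370 nm, so this would be wrong as an absolute mass of myricitrin. Quercetin equivalents, however, are defined by the quercetin response and need no such correction. The peak is resolved, its identity is supported, and your linearity checks cover the proportional calculation.

The simple figure holds. Report about 1.48 mg quercetin equivalents per gram of dried extract, measured at 370 nm, with the standard deviation of the three extractions.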